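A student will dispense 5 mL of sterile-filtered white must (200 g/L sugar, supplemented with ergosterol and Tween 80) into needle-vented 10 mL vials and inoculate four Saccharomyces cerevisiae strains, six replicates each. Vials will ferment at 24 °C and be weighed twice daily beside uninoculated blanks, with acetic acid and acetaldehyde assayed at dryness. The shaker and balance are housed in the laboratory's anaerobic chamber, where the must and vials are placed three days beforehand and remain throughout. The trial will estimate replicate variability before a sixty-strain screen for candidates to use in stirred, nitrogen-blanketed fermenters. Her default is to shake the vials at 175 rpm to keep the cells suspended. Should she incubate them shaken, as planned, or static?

The usual reason to leave small wine fermentations static is that shaking them in air brings in oxygen, which changes yeast growth, acetic acid and acetaldehyde. That would be a poor match for nitrogen-blanketed fermenters, but it requires oxygen around the vials. Yours stay in the anaerobic chamber even for weighing. Three days should also remove most dissolved oxygen from liquid about two centimetres deep, and the yeast will quickly consume the remainder. The resulting inability to make sterols and unsaturated fatty acids is covered by the ergosterol and Tween 80.

Could shaking strip acetaldehyde? Each vial holds 1 g of sugar and will release roughly 250 mL of CO2. With only a needle vent, that outflow is what carries volatiles away, and its total is essentially the same shaken or static. Some acetaldehyde will be lost either way, as it will in your fermenters, so this gives little reason to prefer static vials.

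Evaporation could affect the weighings, and the blanks will not reproduce the vapour carried out by CO2. However, that volume of gas holds only about 10 mg of water and ethanol at 24 °C, against roughly 470 mg of CO2 lost, and the error will be similar across strains. Half-full vials at 175 rpm should also leave the liquid well clear of the cap.

That leaves what mixing does to the cells. In static vials, strains can settle at different rates and experience different local conditions, while retained CO2 can escape irregularly. Those effects could alter both rankings and replicate scatter, and they would be largely absent from stirred fermenters. Shaking is the closer match to the intended use, and the pilot needs to measure variability under the conditions of the eventual screen.

She should shake the vials at 175 rpm, as planned.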